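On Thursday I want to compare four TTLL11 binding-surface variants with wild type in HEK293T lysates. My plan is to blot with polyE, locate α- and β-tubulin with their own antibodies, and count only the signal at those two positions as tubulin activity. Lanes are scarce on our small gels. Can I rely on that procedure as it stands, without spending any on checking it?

The scoring is right, but I need to see that my gel separates what it should. An unidentified polyE band runs between the subunits and persists with I594W and R601E while tubulin glutamylation drops. If it overlaps α or β on my gel, even a correctly placed box could make a defective variant look active. Seeing no middle band would therefore prove little. I will give I594W a lane, at expression similar to wild type, and confirm that both subunit signals fade. Then I will score those two alone.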